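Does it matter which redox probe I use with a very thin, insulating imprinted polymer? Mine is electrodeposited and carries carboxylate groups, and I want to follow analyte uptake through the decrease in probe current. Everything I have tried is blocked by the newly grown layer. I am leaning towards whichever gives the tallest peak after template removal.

People usually pick a fast probe with a big baseline, but that baseline can mean the film no longer controls the current. Template removal thins and opens the layer, so ferrocenedimethanol or hexaammineruthenium can go from blocked to nearly unhindered and miss rebinding. Try ferricyanide, which an emptied anionic film tends to keep restraining. Look for an extracted peak, I₀, that has risen but remains clearly below bare. Evidence across polymers is limited, so measure the rebound peak, I, and confirm that (I₀ − I)/I₀ exceeds the value for a non-imprinted control.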